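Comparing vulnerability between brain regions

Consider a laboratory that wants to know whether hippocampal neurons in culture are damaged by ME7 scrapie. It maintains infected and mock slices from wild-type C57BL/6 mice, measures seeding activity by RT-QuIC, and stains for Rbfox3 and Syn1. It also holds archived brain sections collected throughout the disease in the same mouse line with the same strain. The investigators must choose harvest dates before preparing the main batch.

Prion accumulation and neuronal loss can be separated by months, in slices as in animals. In wild-type cerebellar slices with RML, load levels off around week 11, yet degeneration becomes detectable only around week 20, so comparisons belong on days 140–168. An endpoint chosen from high prion load, or scaled up from overexpressing tissue, can make vulnerable neurons look resistant.

Those dates do not transfer to hippocampus or ME7, but the planning procedure is still useful.

First, use the archived sections to establish when hippocampal synapses and neurons are lost in the animals. Schedule a pilot with harvests every 28 days, extending at least four weeks beyond that point, and concentrate replicates on the last two. This is only a starting estimate, since slices sometimes run slower than their donors.

Second, provide for the whole period. Three weekly 1 mL changes require 72 mL per insert over 24 weeks, before overage. Good cerebellar cultures survive that long, but hippocampal survival must be checked in mocks. Prepare a backup batch.

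Third, fit log10 seeding activity to y = M/(1 + exp(−k(t − h))), with time t, maximum M, rate constant k and midpoint h. The curve reaches 95% of M at h + ln(19)/k. Cross-check with protease-resistant prion protein, because the two can diverge late. Allow nine to ten further weeks provisionally. That lag is thinly supported even in cerebellum, and the pilot must test it.

Fourth, measure Rbfox3 and Syn1 area in confocal projections of a consistent hippocampal subfield, averaging three fields per slice. Glial markers are unreliable early warnings, possibly because culture already activates glia.

Finally, compare infected slices with age-matched mocks, and set the main experiment's endpoint where loss is clear. If they never separate, report that no loss was detected within the period observed, without claiming resistance.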